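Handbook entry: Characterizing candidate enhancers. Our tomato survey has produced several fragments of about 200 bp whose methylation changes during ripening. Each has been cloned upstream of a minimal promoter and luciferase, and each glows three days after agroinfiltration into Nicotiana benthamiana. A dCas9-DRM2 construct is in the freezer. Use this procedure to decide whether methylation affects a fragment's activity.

1. Always test dCas9 fused to the human TET1 catalytic domain alongside DRM2. The leaf may methylate incoming T-DNA itself, leaving DRM2 little to add. Removing methylation can then expose a dependence you would otherwise miss.

2. Infiltrate central and terminal guides separately, because editing appears to be local.

3. Include a scrambled guide, both dead enzymes and unfused dCas9 to reveal binding effects. The minimal promoter alone and a known methylation-independent element should stay unchanged.

4. Compare within leaves, since expression varies between them. Divide the targeting/scrambled ratio for active TET1 by that for dead TET1 to get R, and test log R against zero across plants. Below one, methylation supports activity; above one, it represses. Reverse this for DRM2.

5. Bisulfite sequence the reporter with scrambled and targeting guides. Evidence for host methylation in this assay is thin and indirect, and a null counts only if methylation changed.

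6. If the leaf looks saturated, test added methylation in Saccharomyces cerevisiae, which has none. Yeast lacks plant regulators, so a negative there remains inconclusive.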